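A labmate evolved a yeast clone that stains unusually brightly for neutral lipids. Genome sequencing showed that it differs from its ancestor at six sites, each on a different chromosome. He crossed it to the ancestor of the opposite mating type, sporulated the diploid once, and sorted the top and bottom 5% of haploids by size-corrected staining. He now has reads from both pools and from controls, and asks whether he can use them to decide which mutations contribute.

Allele frequencies in sorted pools reflect the net effect of whatever is inherited together. When parents differ at many closely spaced sites, an increasing allele can be masked by a decreasing neighbor. In such crosses, two rounds of unselected intercrossing can reveal more loci and locate them better, and they deserve time before extra sorts do. That benefit has been inconsistent across labs, so anyone relying on it should check it against a single meiosis.

His six mutations, however, lie on six different chromosomes. They already assort independently, and none has a segregating neighbor to mask it. One meiosis was enough, and he should analyze the reads he has.

At each site, he should tabulate allele counts by pool and calculate G = 2Σ O ln(O/E), where O and E are the observed and expected counts. The frequency difference gives the direction of effect, and the controls show how much movement to expect without selection on staining. He can then confirm the hits in an independent sort and rebuild them in the ancestor.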